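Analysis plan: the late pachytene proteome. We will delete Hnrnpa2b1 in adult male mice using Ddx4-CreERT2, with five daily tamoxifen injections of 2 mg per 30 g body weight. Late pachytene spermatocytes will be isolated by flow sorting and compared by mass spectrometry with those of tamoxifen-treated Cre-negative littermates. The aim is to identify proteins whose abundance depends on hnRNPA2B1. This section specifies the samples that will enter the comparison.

Each proteome is an average over whichever cells survive to reach the sorter. In this line, depletion is poor when injections finish, and most spermatocytes are negative two days afterwards. Deficient cells then undergo apoptosis, reducing late pachytene numbers to roughly a quarter by day 4 and nearly zero by day 6. Most pachytene cells left at that point contain the protein, probably having escaped deletion while deficient precursors stalled in zygotene. Waiting for a fuller knockout would therefore leave a nearly empty gate, and widening it to all pachytene cells would admit mainly protein-positive material.

Sorting will take place on day 2 after the final injection, when late pachytene numbers are close to normal. Deletion is incomplete and cell death is already under way then, so we will exclude dead cells and stain an aliquot of every sort for hnRNPA2B1, SYCP3 and H1t. Whole-testis blots will not determine eligibility, since their signal falls with cell loss as well as depletion.

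The primary comparison will use day 2 knockout sorts in which most late pachytene cells are negative, together with controls sorted that day.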